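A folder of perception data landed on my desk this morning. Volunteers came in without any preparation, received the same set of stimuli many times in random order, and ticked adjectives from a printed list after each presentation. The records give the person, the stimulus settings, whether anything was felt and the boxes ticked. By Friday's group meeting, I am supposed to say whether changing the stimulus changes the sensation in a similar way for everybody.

What would agreement look like here? If one volunteer goes from "dull" to "sharp" just where another goes from "pressing" to "prickly," I should count that. An adjective-by-adjective correlation would miss it, even after baseline subtraction, because different columns are moving. I need distances between stimuli, worked out inside each person's vocabulary.

I'll discard unfelt trials and build each volunteer's table of proportions. After a separate principal component analysis for each (centered, unscaled, 95% of variance retained), I'll take Euclidean distances between stimuli and scale by the largest. Then I'll correlate the entries above the diagonal between every two volunteers. The mean r is my answer, and the adjective correlation goes beside it to describe shared wording.

I also need a jackknife over volunteers for uncertainty, shuffled stimulus labels for chance, and split halves for reliability. I'll check whether intensity or a single big divide accounts for everything.

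On Friday I can say whether people find the same stimuli similar, but not whether they feel identical things. The method is lightly tested, so I'll suggest collecting direct dissimilarity ratings.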